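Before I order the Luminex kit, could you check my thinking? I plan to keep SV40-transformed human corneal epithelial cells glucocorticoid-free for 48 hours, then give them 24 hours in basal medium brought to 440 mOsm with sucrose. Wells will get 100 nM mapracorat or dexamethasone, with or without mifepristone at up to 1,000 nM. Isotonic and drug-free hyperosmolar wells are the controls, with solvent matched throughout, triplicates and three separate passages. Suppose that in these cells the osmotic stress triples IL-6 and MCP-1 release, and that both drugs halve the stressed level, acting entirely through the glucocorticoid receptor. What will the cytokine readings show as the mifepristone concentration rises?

Both cytokines should climb back towards the drug-free hyperosmolar level as mifepristone rises, with either drug. If isotonic release is 1, stress gives 3, each drug brings that to about 1.5, and increasing mifepristone takes it from 1.5 to somewhere near 3.

The shape comes from competition. Both drugs bind the glucocorticoid receptor with roughly low nanomolar affinity, so 100 nM occupies most of it. Mifepristone binds at least comparably well, but it still has to compete with that dose. As a rough guide, I'd expect little change at 1 to 10 nM, substantial reversal around 100 nM, and most or all of the suppression gone at 1,000 nM, where it is in tenfold excess. The midpoints may differ somewhat between the two drugs, since their affinities aren't identical.

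I do wonder whether mifepristone could move the cytokines by itself. It can be a weak partial agonist at this receptor, and it also blocks the progesterone receptor. To hide the reversal, though, it would have to suppress release nearly as well as dexamethasone, and weak agonism would at most leave the plateau a little below 3. To fake a reversal, it would have to roughly double release independently. The obvious route would be blocking background steroid, but after 48 hours without glucocorticoid and a switch to basal medium, there is essentially none to block. Its nonspecific and toxic effects are mainly a concern at concentrations well above your top dose. So I don't see it changing the pattern.

The readings should level off near the stressed control because blocking the receptor removes the drugs' protection while the sucrose stimulus carries on. Express each passage relative to its own hyperosmolar control and treat the three passages as your replicates. A twofold window should be easy to resolve by Luminex, so go ahead and order the kit.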